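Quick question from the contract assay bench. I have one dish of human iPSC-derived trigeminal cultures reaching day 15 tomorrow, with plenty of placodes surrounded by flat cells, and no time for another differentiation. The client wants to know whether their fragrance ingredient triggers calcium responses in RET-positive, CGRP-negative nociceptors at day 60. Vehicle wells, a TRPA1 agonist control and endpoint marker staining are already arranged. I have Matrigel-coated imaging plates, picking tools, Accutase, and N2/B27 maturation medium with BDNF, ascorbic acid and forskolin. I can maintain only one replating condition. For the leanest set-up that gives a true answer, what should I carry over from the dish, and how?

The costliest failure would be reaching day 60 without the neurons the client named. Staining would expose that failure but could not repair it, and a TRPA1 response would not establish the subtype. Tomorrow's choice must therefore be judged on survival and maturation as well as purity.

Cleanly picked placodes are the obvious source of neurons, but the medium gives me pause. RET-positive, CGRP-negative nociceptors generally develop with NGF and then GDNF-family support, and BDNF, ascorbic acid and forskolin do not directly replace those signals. That does not establish that picked placodes need anything added, or that the flat cells would supply the right thing. Would those neighbours preserve the requested subtype, or select a different one? Their appearance cannot tell us. Their costs are clearer: they can overgrow during a long maturation, obscure neurons and contribute calcium signals of their own.

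The deciding point is empirical and could not be worked out from developmental principles. Isolated trigeminal placodes generally mature adequately on Matrigel with BDNF, ascorbic acid and forskolin, retaining RET and losing their early CGRP. When the surrounding cells come along, the neurons tend to keep CGRP, for reasons not yet identified. The missing growth factors are therefore no reason to carry neighbours over, and doing so risks the very failure I want to avoid. The RET and CGRP staining already arranged would reveal a line that behaved differently.

Carry over only the placodes, picked as free of flat cells as you can manage, and plate them on Matrigel in your maturation medium. Run the day 60 assay with the controls as planned. This should give mostly the neurons the client named.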